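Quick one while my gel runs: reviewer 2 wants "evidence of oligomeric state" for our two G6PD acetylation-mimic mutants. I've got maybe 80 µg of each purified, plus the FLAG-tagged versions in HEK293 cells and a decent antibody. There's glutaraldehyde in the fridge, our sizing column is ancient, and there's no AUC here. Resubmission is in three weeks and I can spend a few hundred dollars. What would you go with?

I'd crosslink the purified proteins with glutaraldehyde and back that up with blue native PAGE of the HEK293 lysates. Two independent methods should satisfy the reviewer, and both fit your time and budget.

For the crosslinking in week one:

- Work out conditions on wild type first. Use HEPES or phosphate at pH 7.5, because Tris consumes glutaraldehyde.
- Use 2 µg per 20 µL reaction, with identical NADP+ in every sample, since it affects oligomerization.
- Try 0, 0.005, 0.02 and 0.05% glutaraldehyde for 10 minutes at room temperature, then quench with 100 mM Tris. Buy fresh EM grade if your bottle is old or yellow.
- Boil, run on a gradient SDS gel, and stain with Coomassie. Expect monomer near 59 kDa, dimer near 120 and tetramer near 240.
- Include a sample denatured with SDS before crosslinking. It should stay monomeric, showing that you aren't capturing random collisions.

Three repeats of that series take just 24 µg of each mutant.

Watch for lost tetramer, because a mimic that disrupts structural NADP+ binding, such as K403Q, can still form an inactive dimer. Also run uncrosslinked protein on an SDS gel, unboiled and with no SDS or reductant in the sample. Wild type tends to run mostly as monomer, while the defective dimer persists just above normal dimer, so quantify each band separately. That pattern may not hold in every lab, so check it against activity.

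In week two, lyse cells expressing wild type or each mutant in mild detergent, run 10 to 20 µg on blue native gels, and blot for FLAG. Spend your money on precast gels and native markers. Keep expression similar, and remember that tagged subunits can pair with endogenous G6PD. If the native gels smear, treat PBS-washed cells with 0.5 to 1 mM DSS for 30 minutes, quench with Tris, and run an ordinary blot.

I'd skip the old column, but email nearby facilities today about mass photometry. It needs only a microgram or so and is the better choice if the reviewer wants actual masses, although weak oligomers can dissociate at its nanomolar concentrations.

That leaves week three for repeats and writing. Report the results as shifts relative to wild type, since crosslinked band intensities aren't equilibrium populations.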